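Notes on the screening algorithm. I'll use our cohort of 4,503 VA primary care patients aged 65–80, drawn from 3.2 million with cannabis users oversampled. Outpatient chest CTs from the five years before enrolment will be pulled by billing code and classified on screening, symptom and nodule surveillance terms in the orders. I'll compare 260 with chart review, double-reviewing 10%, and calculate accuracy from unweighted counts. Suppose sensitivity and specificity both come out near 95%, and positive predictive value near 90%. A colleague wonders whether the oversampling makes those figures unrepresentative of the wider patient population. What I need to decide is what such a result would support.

Let's trace how oversampling could reach these numbers. For sensitivity and specificity to shift, clinicians would have to word orders differently for cannabis users with the same scan indication. Even if users supplied half our scans, a ten-point accuracy gap would move the pooled figure by at most five points. With shared clinicians and order templates, we'd expect much less.

Positive predictive value also depends on the share of scans that are screening. Our figures imply roughly one third. If the wider share were a quarter, we'd get about 86%, and at a fifth, about 83%. Cannabis users probably smoke more tobacco, but that generates symptom and nodule scans as well as screening, and we are comparing only people who had a CT. A modest shift is therefore likelier than one that would change our decision.

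Provided the 260 were sampled without regard to algorithm label, we can conclude that the algorithm identifies screening CTs well in this cohort, with about one in ten positives wrong, and is reasonable to use in similar VA patients aged 65–80. We should report confidence intervals and describe the sampling. Oversampling does not undermine the validation, though we would recalculate predictive value wherever screening is much rarer.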